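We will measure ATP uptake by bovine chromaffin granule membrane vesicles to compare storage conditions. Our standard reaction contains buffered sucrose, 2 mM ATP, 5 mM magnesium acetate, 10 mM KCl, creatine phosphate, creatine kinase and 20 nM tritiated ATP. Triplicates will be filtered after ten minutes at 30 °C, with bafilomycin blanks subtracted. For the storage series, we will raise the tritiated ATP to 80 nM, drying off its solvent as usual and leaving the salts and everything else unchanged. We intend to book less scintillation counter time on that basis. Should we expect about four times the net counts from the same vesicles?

What actually changes when the tracer goes up? Total ATP rises by 60 nM on a background of 2 mM, which is negligible. The transporter and proton pump see the same substrate concentration. Specific activity rises fourfold, so the same uptake should carry four times the label.

Could the vesicles alter the label during those ten minutes? They hydrolyse ATP, and creatine kinase rebuilds it from ADP. But the tritium sits on the nucleoside and stays there through that cycle. Could they leak leftover granule nucleotide and dilute it? Somewhat, but the same vesicles would dilute both tracer levels by the same factor.

What about the driving force they generate? ATP uptake depends on a positive interior potential, and chloride entry shifts that toward a pH gradient. Your chloride is low and unchanged, so that balance should hold. Extra ethanol from the stock could have made the membranes leaky, but you dry the solvent off. Storage may weaken pumping or sealing, though that is the effect you want to measure.

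Does the blank spoil the scaling? Label trapped on filters or bound to membranes should also rise fourfold. Subtracting a fourfold blank from a fourfold total leaves a fourfold difference. The ratio of signal to blank stays about the same, and so does relative scatter from pipetting and filtering. The counter's own background matters less.

So yes, I expect about four times the net counts from the same vesicles, with high confidence. Go ahead as planned. Roughly a quarter of the counting time per vial should give you the same counting precision.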